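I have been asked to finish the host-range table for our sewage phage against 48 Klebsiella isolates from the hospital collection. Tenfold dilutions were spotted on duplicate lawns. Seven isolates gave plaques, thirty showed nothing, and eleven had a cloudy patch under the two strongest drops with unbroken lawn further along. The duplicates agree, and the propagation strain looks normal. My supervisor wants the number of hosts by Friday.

I cannot call those eleven non-hosts yet. Cloudiness could be capsule digestion or lysis from without, but a phage can also multiply without spreading enough to make plaques. I will infect each isolate in exponential-phase broth at 0.1 phage per cell, shake for 24 hours at 37 °C, and titrate cell-free starting and final samples on the propagation strain. I need two independent experiments in duplicate. A reproducible rise beyond titration error and any change in a phage-only control adds a host. Until then, my table says seven confirmed and eleven undetermined.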